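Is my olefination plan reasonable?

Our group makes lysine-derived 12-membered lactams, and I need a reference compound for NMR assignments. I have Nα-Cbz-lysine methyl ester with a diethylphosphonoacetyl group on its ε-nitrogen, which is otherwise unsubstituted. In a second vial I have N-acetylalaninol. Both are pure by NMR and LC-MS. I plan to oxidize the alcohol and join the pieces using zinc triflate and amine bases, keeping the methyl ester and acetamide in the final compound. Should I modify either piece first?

A hasty answer would have you rebuild the phosphonate with a 2,4-dimethoxybenzyl (Dmb) group, costing you extra steps to solve a problem you do not have.

That group is useful when the phosphonate and aldehyde are two ends of one chain that must close to a 12-membered lactam. Two secondary amides make such a chain reluctant to fold. Dmb on the lysine ε-nitrogen helps, whereas Dmb on the amide beside the aldehyde can prevent closure, probably through crowding.

Your partners are separate molecules, and your product is an open chain. Nothing has to fold for them to meet, so use both as they are.

1. Stir N-acetylalaninol with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for about 90 minutes, following the reaction by TLC.
2. Quench with thiosulfate and bicarbonate. Such a small amido aldehyde is easily lost to water, so keep the aqueous volume low and back-extract thoroughly. Dry the extracts and concentrate without heating.
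3. Combine the phosphonate with Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents) in dry THF.
4. Add a modest excess of the fresh aldehyde promptly, because α-amido aldehydes can racemize on standing. Use an ordinary concentration, around 0.1 M. The high dilution used for ring closure would only slow the reaction between two molecules.
5. Stir at room temperature overnight and check that the phosphonate has been consumed. Finish with an aqueous workup and chromatography.
6. Confirm the expected mass and look for a vinyl coupling near 15 Hz, which identifies the E-alkene. Inspect the spectra for a second diastereomer too.

If conversion is incomplete, check the quality and amount of the aldehyde and the dryness of your reagents, as you would for any routine olefination.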